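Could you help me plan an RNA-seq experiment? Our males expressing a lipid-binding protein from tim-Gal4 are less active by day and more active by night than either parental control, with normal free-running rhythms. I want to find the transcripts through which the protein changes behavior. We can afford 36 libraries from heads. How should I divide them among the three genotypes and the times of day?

First check that your flies behave differently from flies expressing unrelated proteins with tim-Gal4. Expression itself can produce a day/night shift with normal rhythms, and parental controls cannot reveal that, so your libraries might only profile the burden of making protein.

Record matched lacZ and luciferase crosses beside yours, with all parental lines, and compare each fly's (D − N)/(D + N), using mean day and night activity. If yours differs consistently from both and from its parental controls, sequence the three expressing genotypes at four times in triplicate. If they reproduce the shift, save the libraries, because you have no demonstrated specific effect to explain.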